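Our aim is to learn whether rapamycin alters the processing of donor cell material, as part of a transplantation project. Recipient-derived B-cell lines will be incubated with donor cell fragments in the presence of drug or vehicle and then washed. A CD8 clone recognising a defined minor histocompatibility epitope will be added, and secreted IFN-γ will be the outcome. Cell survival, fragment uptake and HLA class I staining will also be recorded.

Lower IFN-γ is anticipated, but will not itself establish reduced processing. Washed, apparently healthy rapamycin-treated B cells can stimulate poorly even with ready-made peptide. Because evidence for this is limited, we will check it in every line by running minimal peptide alongside fragments, at matched responses below saturation.

Each experiment will contribute ln(drug/vehicle IFN-γ) for fragments minus the same quantity for peptide. This removes suppression that scales both equally. A processing claim will require a mean whose confidence interval excludes zero and which altered uptake cannot explain.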